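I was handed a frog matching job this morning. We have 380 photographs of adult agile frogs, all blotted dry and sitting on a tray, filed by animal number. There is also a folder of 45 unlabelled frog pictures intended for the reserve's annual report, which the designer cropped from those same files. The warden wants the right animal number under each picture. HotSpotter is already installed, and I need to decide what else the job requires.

Dry, seated frogs would worry me if I were linking separate captures. Highlights and shadows from bumpy skin shift between occasions and mislead the software, while tucked legs hide pattern. For that job I would want each frog photographed under shallow water, with someone gently holding its legs back by the ankles.

These queries, though, were cut from the very photographs I am searching. Every glint, shadow and leg position is identical in the crop and its source. Nothing has had a chance to change, so the existing pictures will do and I can run an ordinary search.

I will import the 380 originals, select the frog in each and orient them alike, then prepare the 45 crops the same way. I will query each crop and view its top candidate alongside it, confirming that the markings and pose coincide. If a tight or blurry crop fails, I will look further down the ranking. Then I will copy the animal numbers from the source files and send the warden the captions.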